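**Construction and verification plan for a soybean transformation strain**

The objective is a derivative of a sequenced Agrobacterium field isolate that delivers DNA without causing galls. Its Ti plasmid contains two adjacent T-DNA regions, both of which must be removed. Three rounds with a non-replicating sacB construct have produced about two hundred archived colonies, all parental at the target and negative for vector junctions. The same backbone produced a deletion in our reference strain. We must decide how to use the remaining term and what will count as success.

**Rationale.** We will not enlarge the screen or change the counterselection, because neither supplies the missing initial crossover. We will switch to a replicating donor, which should make many more cell generations available for recombination. Since free plasmid will also confer resistance, candidates will be defined by keeping the internal markers while losing the external ones.

**Construct.** Marker choice will be confirmed by plating the untransformed isolate. Arms of roughly 1 kb will lie beyond the outermost borders of the two regions. They will surround spectinomycin resistance and sfGFP, jointly enclosed by FRT sites in direct orientation. The pVS1 backbone will have no T-DNA borders and will encode sacB, eforRed, and a separate resistance.

**Selection.** Following electroporation, cells will be held at 28°C for three days on spectinomycin, initially at 100 µg/mL. Eight transformants will each receive an overnight liquid passage without antibiotics, because immediate sucrose plating can cure the plasmid poorly. Each culture will then go onto M9 with spectinomycin and 10% sucrose.

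**Classification.** Any red colony will be scored as retaining backbone. We will allow for around a tenth of survivors doing so even in simple curing, and for more here. Green colonies lacking red will be restreaked on identical plates and rescored once color has developed. Only those giving the predicted product with primers outside both arms will count as replacements.

**Marker removal.** Replacements will receive an unstable Flp plasmid. We will require both loss of green and a smaller amplicon, followed by unselected growth and replica plating to demonstrate loss of that plasmid.

**Acceptance.** Whole-genome sequence must show both regions deleted, one FRT scar, and no other Ti plasmid changes. The derivative must produce no galls under conditions where the parent does, and must transfer a reporter in an independent assay.

**Uncertainty.** The evidence for this design is too sparse to set a screening number. We will record confirmed replacements per culture and size any further round accordingly. Success would not explain the earlier failure, because the origin and markers are changing together.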